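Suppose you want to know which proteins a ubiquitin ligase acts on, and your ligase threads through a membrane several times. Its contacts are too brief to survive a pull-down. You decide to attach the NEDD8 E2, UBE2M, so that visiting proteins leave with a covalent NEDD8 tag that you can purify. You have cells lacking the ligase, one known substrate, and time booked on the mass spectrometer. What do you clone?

Most of you would remove the RING and keep everything else, hoping to preserve location and substrate contacts. But that protein can give a handsome expression band and label almost nothing. Meanwhile, a little cytosolic fragment can label even a substrate anchored in the membrane. Perhaps UBE2M reaches its E1 or its targets more easily in a compact fusion. We don't know the cause, and the evidence comes from just one ligase, so you must let your own experiment choose.

First, build about three fusions at once, all without the RING. Take the smallest cytosolic domain that might bind substrates or their ubiquitin chains. Take that domain again, extended through the binding region next door. Then take the full RING deletion for comparison. Don't reject a domain because its annotation mentions only ubiquitination machinery. For AMFR, if you can afford just one construct, use CUE through G2BR.

Second, put each into your knockout cells with His-biotin-tagged NEDD8, and include the unfused ligase as a baseline.

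Third, and this is the step to underline, ask three questions by blotting. Is the fusion present? Do total NEDD8 conjugates increase? Is the known substrate modified? A construct that fails either activity test stays in the freezer, however natural it looks.

Fourth, screen two active constructs if you can, purifying on nickel and then streptavidin. Moving a boundary can change the yield considerably, and more hits need not mean better hits. Look for known partners. Include unfused UBE2M and a binding-defective fragment, remembering that a ubiquitin-binding domain may collect other ligases' substrates.

Finally, return to the intact ligase. Test candidates by endogenous co-immunoprecipitation, by binding of purified proteins, and by denaturing ubiquitination assays after raising or lowering ligase levels. And be careful about absences, because a soluble fragment may never see a substrate that is recognized inside the bilayer.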